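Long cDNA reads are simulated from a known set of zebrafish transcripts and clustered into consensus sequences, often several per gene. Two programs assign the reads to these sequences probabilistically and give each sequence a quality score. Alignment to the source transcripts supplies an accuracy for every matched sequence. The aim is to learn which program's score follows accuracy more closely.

Correlate each score with accuracy twice, with and without the bottom-scored sequences. The need for this follows from how the scores arise.

Suppose sequence A is correct but lies inside a longer sequence B. Shared reads are divided according to estimated abundance. B also explains reads that A cannot, so repeated estimation can drive A's share toward zero, and A gets a bottom score.

Accuracy is F = 2PR/(P + R), where P and R are correct bases divided by sequence length and true transcript length, respectively. Neither term involves B, so A can remain highly accurate.

Many such sequences form a band of low scores reaching high accuracy. One Spearman correlation therefore mixes redundancy handling with grading, and unequal bands can reverse the programs' ranking.

Confirm that accurate sequences in the band are contained in others and nearly readless. Calculate both correlations on all matched rows, then again after removing rows bottom-scored by either program. Report both analyses, since filtering selects on the tested scores, and name a winner only if they agree.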